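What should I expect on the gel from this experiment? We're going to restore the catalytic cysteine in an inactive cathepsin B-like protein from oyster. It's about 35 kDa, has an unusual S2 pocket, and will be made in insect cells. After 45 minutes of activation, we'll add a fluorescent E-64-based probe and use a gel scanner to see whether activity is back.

Best answer: Your scanner sees protein that has bound a probe and stayed in one piece, which is a narrower class than protein able to catalyse. Anything active outside that class will be invisible. Microscopists meet this with the copper pump ATP7A, which stains well when packed into the Golgi but can seem missing when the same amount is scattered.

Probe binding is your equivalent of that packing, and restoring a cysteine won't make an unusual pocket normal. You might therefore see an empty lane and give up on a live enzyme. I can't predict that for oyster, but a repaired cathepsin B paralog can cleave substrates while resisting E-64 and taking no label. It can also break itself down fast, which may contribute to the missing band.

So let cleavage decide. Activate mutant and inactive parent side by side, with several time points inside five minutes, and put each sample directly into 25 µM Z-Phe-Arg-AMC with 2 mM DTT. Include a mock activation, and check that the parent survives processing. If only the mutant cleaves, repeatably and in step with its concentration, you have rescue even with a dark gel.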